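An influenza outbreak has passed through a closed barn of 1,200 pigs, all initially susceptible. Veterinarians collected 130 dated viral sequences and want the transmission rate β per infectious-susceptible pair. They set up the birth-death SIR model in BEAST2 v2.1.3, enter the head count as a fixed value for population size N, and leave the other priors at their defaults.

Infections arise at rate βSI, with S susceptible and I infectious pigs. Initially S ≈ N, so growth is r = βN − γ − ψ, where γ and ψ are removal and sampling rates.

When both are estimated, N and β trade off. BEAST2 can then overshoot N fivefold and undershoot β tenfold, warranting tree-kernel approximate Bayesian computation.

Here N is fixed, which removes that trade-off: β = (r + γ + ψ)/N. BEAST2 generally estimates γ and ψ well, so proceed normally. Findings vary between labs, so confirm recovery on simulated alignments.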